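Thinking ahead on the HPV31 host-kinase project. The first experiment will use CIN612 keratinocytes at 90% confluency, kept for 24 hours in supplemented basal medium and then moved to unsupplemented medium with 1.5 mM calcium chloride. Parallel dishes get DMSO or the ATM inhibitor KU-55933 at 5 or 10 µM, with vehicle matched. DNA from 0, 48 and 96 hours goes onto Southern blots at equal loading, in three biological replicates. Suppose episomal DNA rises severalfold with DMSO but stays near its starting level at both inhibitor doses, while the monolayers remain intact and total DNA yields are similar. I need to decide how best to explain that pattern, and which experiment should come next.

My first question is whether the inhibitor could lower viral DNA without acting on viral replication. Amplification depends on differentiation, so cells that failed to respond to calcium would give this same blot, and intact monolayers wouldn't tell me otherwise. But erasing a severalfold rise would take a substantial differentiation block at both doses. Calcium drives differentiation mainly through calcium sensing, cadherin junctions and PKC signalling, with no established need for ATM. By contrast, HPV E7 and E1 activate the ATM response, and repair factors gather at viral replication foci. A differentiation block seems much the less likely explanation, and I can check it cheaply in the next experiment.

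I also wonder about toxicity or another kinase. Enough cell loss to explain the result should show in the monolayers or DNA yields, and equal loading accounts for modest differences in cell number. KU-55933 is reasonably selective at 5 to 10 µM, and a full effect at the lower dose is reassuring, although two doses of one compound can't prove the target.

So I would read the pattern as ATM kinase activity being needed for differentiation-dependent amplification of HPV31, with existing episomes largely retained over these 96 hours. That wouldn't yet show that ATM acts directly on viral DNA, or that it is dispensable for long-term maintenance.

Next I would deplete ATM with two independent inducible shRNAs just before the calcium switch and repeat the Southern time course, alongside a non-targeting control and a chemically distinct ATM inhibitor. I would blot parallel lysates for ATM and phospho-CHK2 to confirm inhibition, and for involucrin and keratin 10 to follow differentiation. I expect amplification to fail while those differentiation markers rise normally, after which I would test CHK2 as the downstream mediator.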